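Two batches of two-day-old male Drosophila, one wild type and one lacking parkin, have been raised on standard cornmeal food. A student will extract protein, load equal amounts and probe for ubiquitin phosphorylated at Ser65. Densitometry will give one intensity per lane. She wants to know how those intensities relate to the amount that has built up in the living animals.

Let H be the mark on ordinary mitochondria and D the mark on swollen, disrupted ones. If a preparation recovers proportions h and d, the signal is proportional to hH + dD.

Young wild types have almost no D. Assuming similar H and protein yields, the difference between genotypes is therefore proportional to dD. Mitochondrial isolation is designed to make h large, but the answer depends on d. When d is small, even substantial accumulation looks slight. Measuring ATP5A mostly reports h, because the damaged organelles have little of it.

Crude fractions do miss most of this accumulation, although abnormal sedimentation remains the probable explanation and is unproven. Blotting all pellets and supernatants beside total lysate tests it.

To make d independent of organelle size and integrity, dissolve membranes before any separation. Bead-beat fifteen whole flies in 180 µL of chilled RIPA with protease and phosphatase inhibitors, and leave on ice for 10 minutes. Only then clear twice at 21,000 × g, for 5 and 10 minutes. Load 30 µg and express intensity relative to total protein.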